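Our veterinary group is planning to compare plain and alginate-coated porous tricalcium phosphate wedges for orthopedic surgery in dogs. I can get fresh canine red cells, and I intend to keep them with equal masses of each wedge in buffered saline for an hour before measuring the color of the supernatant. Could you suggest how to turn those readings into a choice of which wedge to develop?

The color comes from hemoglobin released up to the moment you stop the incubation, so cells that burst afterward go uncounted. Certain ceramic scaffolds cause little lysis in the first hour and a great deal by the next day. That is untested for your wedges, and worth checking before you choose.

Incubate three tubes per wedge type for one hour and three more for 24, at 37 °C. Give each stopping point fresh-made cell-free blanks plus untreated and water-lysed controls incubated alongside. Using blank-subtracted absorbances, compute 100 × (wedge − untreated)/(lysed − untreated). Record both, and select for further testing on the 24-hour values.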